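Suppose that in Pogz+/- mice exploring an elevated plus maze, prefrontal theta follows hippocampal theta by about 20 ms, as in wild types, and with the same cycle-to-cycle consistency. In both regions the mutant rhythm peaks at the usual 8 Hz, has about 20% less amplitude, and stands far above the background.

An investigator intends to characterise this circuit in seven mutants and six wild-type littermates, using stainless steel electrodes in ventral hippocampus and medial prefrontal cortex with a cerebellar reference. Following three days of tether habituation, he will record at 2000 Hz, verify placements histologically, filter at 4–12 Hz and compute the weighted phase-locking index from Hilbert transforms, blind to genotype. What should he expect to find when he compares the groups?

I'll start with the theta currents in the two regions. A 20 ms delay at 8 Hz is about 58 degrees of phase, and both that delay and its consistency are the same in the two genotypes. The only difference entering the electrodes is a mutant signal at 80% of the usual amplitude.

At the electrodes, each rhythm is mixed with background activity, volume-conducted signal and whatever the cerebellar reference picks up. Could the shared part matter more when local theta is weaker? I take the weighted index to be the usual one built from the imaginary part of the cross-spectrum, so a shared signal with no lag contributes nothing to that part on average. It could add scatter or shift the apparent lag, but it would have to rival local theta to matter much, and a cerebellar reference is unlikely to do that. A 58-degree lag is also comfortably far from zero, where this index becomes fragile.

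Sampling at 2000 Hz loses nothing relevant, and the 4–12 Hz filter passes both 8 Hz peaks equally. The Hilbert transform then gives amplitude and phase, and here I wonder whether weaker theta could make the phase estimates noisier and imitate poorer communication. A 20% amplitude loss means 36% less power, which raises noise-driven phase error by roughly a quarter. That would matter near the noise floor. With theta far above background, however, it might turn an error of, say, five degrees into six, which will hardly ever reverse which region appears to lead.

Finally, the index divides the magnitude of the mean imaginary cross-spectrum by its mean absolute value. If both signals shrink to 0.8, the numerator and denominator both shrink to 0.64, so the amplitude difference cancels.

He should therefore expect essentially the same weighted phase-locking index in mutants and wild types, with any noise-related reduction far smaller than the variation between animals. That would correctly reflect preserved theta synchrony. The mutant difference will appear in the power spectra, as roughly 36% less theta power in each region.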